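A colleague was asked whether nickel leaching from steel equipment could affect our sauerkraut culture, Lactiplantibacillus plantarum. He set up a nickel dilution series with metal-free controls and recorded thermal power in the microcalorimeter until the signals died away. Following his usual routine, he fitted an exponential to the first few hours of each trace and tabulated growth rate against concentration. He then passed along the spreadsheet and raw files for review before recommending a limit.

The table describes only how growth begins, so it cannot yet support a limit. Later metabolic phases may be much more sensitive. Even within the first phase, a higher maximal rate can conceal a loss of nutrient affinity. His existing files allow him to examine both possibilities.

He should redraw every trace as power P versus accumulated heat H, where lags vanish and phase boundaries often line up. Peaks and shoulders then define successive segments. These are fitted individually, never added together, with H counted from the start and with transitions and late stress signals removed.

The equation is P = r0·H·(H0 − H)/(H0 − H + Hf). Its parameters are the nutrient-saturated rate r0, the extrapolated heat at exhaustion H0, and the half-saturation constant Hf. A sizable inoculum requires adding its heat equivalent to the leading H. Using each segment's summit (Hm, Pm), he should step s between 0.5 and 1, evaluate H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)], and select the closest fit, trying adjacent summit coordinates too.

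I would expect residual standard deviations within roughly 1.5% of peak power, an opening slope consistent with the first phase's r0·H0/(H0 + Hf), and estimates that survive changes in window and peak height. Segments peaking before half of H0 are unsuitable, and s near 0.5 leaves r0 and Hf unresolved.

His main figure should show y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose), with one dose-ordered track per phase. Tracks start at (0.5, 0.5). They fall vertically when maximal rate declines, approach the origin when apparent affinity declines, run level under compensation, and climb under stimulation.

The revised report needs both coordinates for every phase, and any IC50 must name its phase and quantity. This approach rests on few traces and two metals, so he should confirm the tracks in independent cultures.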